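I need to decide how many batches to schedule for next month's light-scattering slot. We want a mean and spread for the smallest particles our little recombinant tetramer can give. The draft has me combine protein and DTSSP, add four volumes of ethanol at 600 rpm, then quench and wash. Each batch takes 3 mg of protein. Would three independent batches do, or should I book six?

Before counting, I notice that every replicate would be cemented while it is still forming. That can trap contacts which would otherwise break, pushing every batch in the same direction, and averaging won't remove a shared shift.

DTSSP present as the ethanol goes in can enlarge these particles in step with its dose, probably by linking clusters. Six batches could give me a very precise value well above the true minimum.

The replicates should go to particles desolvated without crosslinker. I'll book three to estimate the spread, and add more if it is wide. Each needs time for a 15-minute spin at 15,000 × g and sonication into amine-free buffer, and only after that an hour in 5 mM DTSSP at 4 °C. With the 15-minute Tris quench and 30-minute final spin, I'll allow half a day per run.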